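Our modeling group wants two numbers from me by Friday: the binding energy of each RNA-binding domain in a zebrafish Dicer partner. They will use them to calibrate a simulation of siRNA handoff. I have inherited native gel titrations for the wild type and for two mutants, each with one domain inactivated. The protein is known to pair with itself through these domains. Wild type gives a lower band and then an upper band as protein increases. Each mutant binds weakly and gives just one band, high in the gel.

The simulation will treat my numbers as the energies of individual domains touching RNA. That only holds if mutant and wild-type complexes contain the same number of proteins, and those high bands make me doubt it. Inactivating a domain in a self-associating protein can produce a bigger complex despite weaker binding, apparently by multimerization. Simply fitting the curves could build assembly energy into every simulated RNA contact.

First I will rerun all three proteins side by side, from subnanomolar to micromolar, against trace siRNA. Low and high wild-type lanes will mark its two complexes.

The deciding experiment is gel filtration, since charge and shape could also explain a slow band. I will size each complex at three or more protein concentrations spanning its transition and immunoblot the fractions. A peak that stays put suggests a defined complex, while one that grows heavier suggests multimers. A single concentration would hide that trend.

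I need an RNA-only run because a rodlike duplex elutes as though heavier than it is. Protein-only runs will tell me whether assembly requires RNA. The inferred stoichiometries will be approximate, so unclear cases go to light scattering.

I will also add increasing unlabeled siRNA to preformed complexes. Conversion to a faster band would suggest that extra protein is moving onto the new RNA. Direct release of probe would fit either a 1:1 complex or a stable oligomer.

Where stoichiometries match, I can send ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Where they differ, I will send apparent Kd values and sizes, marked as unsuitable for calibration. I cannot guess a correction, because avidity could tighten apparent binding and sequestration could weaken it. The modelers would then need measurements on isolated domains or deletions that I have verified as monomeric, even if that takes us past Friday. I will record tags and buffer too, since assembly may depend on them.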